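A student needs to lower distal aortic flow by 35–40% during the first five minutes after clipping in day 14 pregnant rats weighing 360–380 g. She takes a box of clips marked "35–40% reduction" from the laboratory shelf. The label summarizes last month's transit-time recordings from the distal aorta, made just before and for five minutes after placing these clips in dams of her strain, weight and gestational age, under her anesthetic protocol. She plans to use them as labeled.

A clip's stated percentage applies to a particular vessel, quantity and time after placement.

**Question 1. When does a borrowed percentage lead to the wrong clip?**

It misleads when any of those three differs from the target. The customary 0.20–0.23 mm clip for reduced uterine perfusion pressure surgery is often credited with a 40% perfusion reduction, yet it initially takes away around 85% of aortic flow. Someone relying on that description would need to recalibrate, beginning near 0.43 mm.

**Question 2. Does this student face such a mismatch?**

She does not. Her label comes from flow measured in the distal aorta over the first five minutes, which is exactly what she wants to control. The clips, animal size and anesthesia also match.

**Question 3. How should she proceed?**

She should use the clips as labeled, with no new sizing pilot, and report their gap along with the existing calibration. Afterward she should make the usual checks of hindlimb function, fetal survival and blood pressure. A change in animal size or clip design would call for fresh measurements.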